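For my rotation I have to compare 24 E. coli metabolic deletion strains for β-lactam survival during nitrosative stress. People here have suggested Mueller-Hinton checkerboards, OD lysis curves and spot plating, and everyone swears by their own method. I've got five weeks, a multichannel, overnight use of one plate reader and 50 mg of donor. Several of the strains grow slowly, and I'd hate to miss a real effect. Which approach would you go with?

I'd use a 96-well time-kill assay with spot plating, because it measures survival directly. Checkerboards measure growth inhibition and can miss tolerance entirely, while OD confuses filamentation, lysis and death.

1. Spend week one on the parent. Find a donor dose that stalls growth without killing, and compare protection at that dose in rich broth and minimal salts with 0.4% glucose. Rich broth can hide protection, probably because cells under NO keep more of the proton motive force that killing needs. Start with ampicillin at ten times the MIC, aiming for two to three logs of killing in each medium. Include a nonlethal dose of the uncoupler CCCP, about 50 µM, as a positive control for protection. Use the reader overnight for every strain's growth curve and MIC. Choose the medium with clearer protection, probably minimal. If some deletions need supplements, give them to all strains and recheck the parent.

2. Budget the donor. With 25 strains, two donor arms, 200 µL wells and three repeats, you need 30 mL of treated culture. At 1 mM, that is about 10 mg of GSNO or 5 mg of DETA NONOate, leaving enough for pilots and confirmation. Dissolve only what you need each day.

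3. Screen in weeks two and three. Give each strain untreated, donor, drug and combination wells on three separate days, with the parent on every plate. Dose at an OD600 of about 0.2, starting slow growers earlier. Keep donor wells on a separate plate, since NO can reach neighboring wells.

4. Sample at zero, one and three hours. Make tenfold dilutions with the multichannel and spot 10 µL onto well-dried agar. Wash the cells or add β-lactamase if you need the lowest dilutions, and recount at 48 hours so slow strains aren't scored as dead.

5. Confirm the best four to six strains in week four with flask time-kills, in both media if donor allows, since a deletion's effect may depend on the medium. Keep week five for repeats and checking the deletions by PCR.

Score protection as log survival with donor plus drug minus log survival with drug alone, then compare with the parent. Slow growers often die slowly, which can hide protection, so extend the exposure for any strain showing less than a log of killing. Plot protection against growth rate to spot the interesting outliers.

If plating becomes unmanageable, use lysis curves to prioritize strains, but still plate the slow ones. Save checkerboards for hits whose MIC shifts.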